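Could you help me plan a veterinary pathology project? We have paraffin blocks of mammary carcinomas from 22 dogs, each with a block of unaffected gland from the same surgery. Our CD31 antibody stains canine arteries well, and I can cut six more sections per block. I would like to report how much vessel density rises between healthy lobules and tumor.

First establish whether CD31 finds your healthy capillaries. In human breast sections, most lobular capillaries can show CD36 without detectable CD31 or von Willebrand factor, whereas carcinoma vessels mostly carry CD31 and lack CD36. CD31 alone can therefore lower the baseline and exaggerate the rise, however well arteries stain. Human findings are mixed between laboratories, so dogs need their own pilot.

1. Co-stain a few pairs for CD31 and CD36 with antibodies validated for dogs. Add vimentin to help exclude plasma cells.
2. Titrate CD31 on lobular capillaries and set thresholds against no-primary controls.
3. Check CD36-only structures for single-file red cells, a laminin sheath and continuity with CD31-positive vessels. Exclude adipocytes and macrophages.
4. If they prove to be capillaries, co-stain every specimen. Count each vessel carrying either marker once, merging pericytes with it, and divide by area. Keep intralobular, interlobular and tumor stroma separate.

Report the CD36-only share in each group. If the pilot shows it is negligible in both, adding CD36 will change little.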